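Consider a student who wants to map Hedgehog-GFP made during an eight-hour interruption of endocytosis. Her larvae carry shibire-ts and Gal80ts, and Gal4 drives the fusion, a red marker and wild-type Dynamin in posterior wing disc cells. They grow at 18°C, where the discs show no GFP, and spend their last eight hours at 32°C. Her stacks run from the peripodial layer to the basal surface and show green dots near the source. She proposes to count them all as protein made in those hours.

A hasty map can pass off old protein as new. That happens when tissue already holds a gradient before uptake stops. Constitutively expressed Hedgehog then accumulates on basal membranes, which is a poor guide to the apically biased puncta formed by freshly induced protein.

But look at her larvae. Gal80ts kept expression off until the same warming that disabled Dynamin. There was no earlier pool to redistribute, so her reading is right, and she can proceed with ordinary particle analysis on the stacks she has.

She first sets intensity and volume cutoffs on the unwarmed discs, beginning around 0.03 cubic micrometres, so that little background passes. She applies these throughout each stack, for which sections about half a micrometre apart are suitable, and keeps any peripodial expression separate. She then chooses display planes from XZ projections.

Next she outlines the red source and measures the shortest distance to it from every dot in three dimensions. She bins those distances and divides by the total for that disc before averaging, so that a heavily labelled disc cannot dominate. For each disc she reports the median, the ninetieth percentile and the fraction within the high-Patched stripe, which is about eight micrometres wide. Equally warmed larvae with normal Dynamin tell her what the block changed.

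Finally, she compares the dots with phalloidin and Patched staining in orthogonal views, because a round spot is not necessarily a vesicle. If uptake stopped, almost all dots in receiving tissue should lie at cell surfaces, and Patched-positive ones should be missing from the cytoplasm.

Her report carries the usual qualifications. The protein is tagged and driven by Gal4, cooling during dissection can relax the block, and fixation can remove delicate protrusions. She cannot say which path the protein took, but she can say where protein made during those hours ended up.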